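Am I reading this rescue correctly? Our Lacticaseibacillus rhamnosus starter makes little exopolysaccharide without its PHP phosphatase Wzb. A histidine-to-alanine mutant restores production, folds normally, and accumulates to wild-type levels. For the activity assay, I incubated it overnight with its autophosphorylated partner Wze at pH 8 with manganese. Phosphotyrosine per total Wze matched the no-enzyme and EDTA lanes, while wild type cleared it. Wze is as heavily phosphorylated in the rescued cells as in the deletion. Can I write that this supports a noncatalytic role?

Rescue by an active-site mutant comes about either because the protein does something besides catalysis or because it retains enough activity to do its usual job. The second explanation is a concern when inactivity was judged only with p-nitrophenyl phosphate or peptides. A PHP histidine mutant can look dead on those and still dephosphorylate its kinase.

You used Wze itself, allowed a long incubation, and found that it also stays hyperphosphorylated in cells. So yes, the usual reading is right, and you can write it up from the data you have.

1. Quantify the purified-protein blot. Divide phosphotyrosine by total Wze in each lane, then divide by the corresponding ratio without enzyme. Your mutant's value should be near one. Lead with this, because it is what justifies calling the protein inactive.

2. Show the controls beside it. Wild type demonstrates that the substrate and buffer allow dephosphorylation, and EDTA shows that the loss depends on metal. Report protein amounts, temperature, time, pH, and manganese concentration so readers can judge how much opportunity the mutant had to act.

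3. Present exopolysaccharide production for the deletion and the wild-type and mutant strains together. Include your abundance and folding data, which show that you are comparing similar amounts of intact protein.

4. Put the cellular Wze blot next to those yields. Production returns while the kinase remains hyperphosphorylated, which connects the biochemical defect to the living cell.

5. State the conclusion at its proper strength: "A Wzb variant with no detectable activity on Wze restores exopolysaccharide production without reversing Wze hyperphosphorylation, supporting a noncatalytic role."

The catalytic arginine is generally the preferred residue to mutate when starting out, but you need not begin again. Your histidine mutant has already passed the test that an arginine mutant would face. What Wzb does physically, whether scaffolding or something else, remains a separate question.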